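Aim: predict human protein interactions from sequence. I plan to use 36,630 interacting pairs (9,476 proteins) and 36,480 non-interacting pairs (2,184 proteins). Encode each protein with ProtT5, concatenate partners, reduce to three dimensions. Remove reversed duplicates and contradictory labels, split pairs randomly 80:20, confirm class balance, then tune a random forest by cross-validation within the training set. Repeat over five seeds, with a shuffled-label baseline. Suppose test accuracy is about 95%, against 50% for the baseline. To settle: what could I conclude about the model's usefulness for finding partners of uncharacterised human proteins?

A random split of pairs puts the same proteins in training and test sets. Could recognising them be enough to score well? That requires protein identity to predict the label, and here it does. At least 7,292 of the 9,476 proteins in positive pairs never occur in a negative pair, while each protein in the negative set appears there about 33 times on average. The forest can therefore do well by calling a pair positive whenever either member falls outside that small set. Even three dimensions can retain such groupings.

Removing duplicates and changing seeds leave this shortcut intact. Shuffling labels destroys it along with any real signal, so the 50% baseline cannot distinguish them.

I should hold out whole proteins, clustered by sequence similarity, sample negatives so that each protein appears equally often in both classes, and compare against a baseline using only each protein's training label counts. Precision should be assessed with realistically rare positives.

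As designed, 95% accuracy would not establish any usefulness for uncharacterised proteins.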